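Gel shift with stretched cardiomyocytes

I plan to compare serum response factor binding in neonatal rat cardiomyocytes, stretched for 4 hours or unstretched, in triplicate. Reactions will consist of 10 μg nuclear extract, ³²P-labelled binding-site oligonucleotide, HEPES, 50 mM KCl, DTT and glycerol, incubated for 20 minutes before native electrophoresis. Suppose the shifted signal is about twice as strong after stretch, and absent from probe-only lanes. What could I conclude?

Let's start with what a shift reports: something has bound the probe and slowed it. With purified serum response factor, this simple buffer would do, because only one protein could be responsible. Here we have 10 μg of crude nuclear extract, full of proteins that bind DNA or its ends regardless of sequence, and no poly(dI-dC) or other carrier DNA is listed.

How much does that matter? Those proteins greatly outnumber SRF, and our trace of labelled probe is essentially the only DNA on offer. We should expect nonspecific bands, smearing or material stuck in the wells, potentially masking SRF. A twofold change could reflect their abundance or extraction after stretch. The probe-only lane tells us just that the shift requires extract.

So we could conclude only that stretched extracts shift more probe, without attributing that to SRF. We should repeat with roughly 1–2 μg of poly(dI-dC), added before the probe. We then identify the band that disappears with about 100-fold excess unlabelled site, survives a mutant CArG competitor and supershifts with SRF antibody. If that band doubles with free probe still in excess, we can say that stretch increases SRF binding activity.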